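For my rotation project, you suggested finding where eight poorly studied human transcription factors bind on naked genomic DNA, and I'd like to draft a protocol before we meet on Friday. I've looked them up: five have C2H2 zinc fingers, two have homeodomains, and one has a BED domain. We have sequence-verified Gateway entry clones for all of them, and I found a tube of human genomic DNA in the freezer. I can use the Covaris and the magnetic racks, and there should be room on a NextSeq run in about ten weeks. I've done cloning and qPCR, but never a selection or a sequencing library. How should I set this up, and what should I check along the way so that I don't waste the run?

I'd use genomic HT-SELEX, in which tagged protein on magnetic beads selects from an adapter-ligated genomic library. Single-round DAP-seq is simpler, but gives less enrichment.

- In weeks 1 and 2, recombine the clones into an SP6 wheat germ vector with N-terminal GFP. Human C2H2 proteins tend to give motifs more often from wheat germ than from human cell lysate or E. coli extract, though this may matter less for your other three. Check your DNA's source, concentration and integrity, shear 2 to 5 µg to about 150 to 200 bp, and ligate Illumina adapters using a kit. Check the size and remove adapter dimers. Amplification erases methylation.
- In weeks 3 and 4, confirm full-length expression, which doesn't guarantee binding, and pilot CTCF alongside GFP alone. Include 50 µM zinc and avoid EDTA, for the BED domain too.
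- In weeks 5 to 7, select all eight in duplicate with both controls. Bind 100 to 200 ng of library for an hour, wash three to five times, and amplify, stopping before the qPCR plateau. Do three rounds, saving each.
- In week 8, add unique dual indexes, quantify by qPCR and pool, including the input. Aim for 5 to 10 million read pairs each.

Your key checkpoint is the pilot: known CTCF sites should rise at least tenfold over negative regions by qPCR, with GFP flat. Keep amplified DNA away from your setup bench, and expect some proteins to fail. Lysate from transfected cells may rescue those later. For Friday, find out the run's read length and which indexes are taken.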